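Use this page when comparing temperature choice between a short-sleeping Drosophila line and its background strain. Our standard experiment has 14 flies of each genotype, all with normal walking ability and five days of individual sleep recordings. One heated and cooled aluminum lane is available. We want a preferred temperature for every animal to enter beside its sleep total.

1. Reserve two mid-afternoon hours and alternate genotypes, because preference rises through the day. Customary 20-minute trials would need over nine hours.
2. Give each fly three undisturbed minutes alone on the gradient, which is about how long settling takes.
3. Read the temperature at its position once, without tracking. Staying 10–20 minutes barely changes the answer.
4. Swap flies and check the gradient within a minute, so that all 28 fit.
5. Before adopting a new line, compare 3, 10 and 20 minutes, since the supporting evidence is slim and covers only wild-type flies.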